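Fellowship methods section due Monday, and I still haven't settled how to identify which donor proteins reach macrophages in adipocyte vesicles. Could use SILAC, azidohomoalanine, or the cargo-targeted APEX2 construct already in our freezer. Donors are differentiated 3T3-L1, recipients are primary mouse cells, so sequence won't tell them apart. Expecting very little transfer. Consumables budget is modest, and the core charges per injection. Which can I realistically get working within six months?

I'd choose azidohomoalanine (AHA), because it needs no cell engineering and lets you enrich scarce donor proteins. SILAC alone buries them in recipient peptides, while APEX2 needs validating in adipocytes and reports only your cargo's neighbours.

Pilot 0.1 to 1 mM AHA for 16 to 24 hours in methionine-free medium with dialysed serum, checking viability. Collect vesicles for 24 hours, purify by size exclusion, and incubate with macrophages for 2 to 4 hours in excess methionine to suppress label reuse. Wash, lyse, click onto alkyne agarose and digest on-resin.

Budget nine injections: triplicates of labelled vesicles, unlabelled vesicles and a 4°C binding control. First confirm transfer by click-biotin blot, with a month-two decision point. If signal is inadequate, fall back on profiling the vesicles and testing candidates as tagged fusions.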